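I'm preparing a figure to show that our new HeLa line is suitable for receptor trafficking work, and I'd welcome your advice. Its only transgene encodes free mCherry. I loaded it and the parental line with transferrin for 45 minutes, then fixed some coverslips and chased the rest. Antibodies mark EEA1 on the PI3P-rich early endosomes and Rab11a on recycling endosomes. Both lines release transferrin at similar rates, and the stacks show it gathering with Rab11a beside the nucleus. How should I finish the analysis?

You can take these observations at face value and finish with routine quantification. I would hesitate if the red protein were fused to 2xFYVE or p40phox PX, or if you had inhibited Vps34. Tying up or depleting PI3P can dismantle the central Rab11a compartment and leave the release curve unchanged, and even faint probe expression can disturb it. Free mCherry does not bind PI3P, however, and your EEA1 antibody only met the cells once they were fixed. Nothing here competes for the lipid in a living cell.

For each line, plot background-subtracted transferrin intensity as a percentage of its value when the chase began. Obtain one half-time per independent experiment and show the difference between lines with its uncertainty. From your existing stacks, calculate the fraction of transferrin overlapping Rab11a, applying the same threshold rule throughout.

Put representative images next to those plots. Provided the measurements agree as closely as the pictures suggest, go ahead with the line. There is no reason to add binding mutants or an inhibitor washout.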